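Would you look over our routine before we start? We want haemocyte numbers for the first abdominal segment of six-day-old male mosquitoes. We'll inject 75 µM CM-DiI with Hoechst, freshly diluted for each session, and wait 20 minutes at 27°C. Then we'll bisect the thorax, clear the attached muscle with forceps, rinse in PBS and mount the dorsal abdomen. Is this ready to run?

People often worry about the dye deteriorating in buffer, but you're making it up fresh each time.

What catches my eye is the cleaning step, which shreds tissue at the edge of your field after the label has gone in. A stain's preference for one cell type may hold only while its neighbours are undamaged. Once they are broken, they can stain too and swamp the signal.

Your scissors and forceps will do this to the flight muscle. Its disrupted fibres incorporate CM-DiI and hide nearby haemocytes, so you would report too few in segment one. Don't rely on the rinse to undo it.

Keep your labelling, with the puncture small and distant from that segment, but drop the dissection. Anaesthetise each male on ice and restrain him whole, dorsal side up, with his wings out of the way and his thorax uncompressed. Count promptly through the cuticle, using Hoechst to confirm nuclei where you can. This shows first-segment cells that a mount conceals. If you want to see how many your old routine would miss, dissect some of the counted males and count them again.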